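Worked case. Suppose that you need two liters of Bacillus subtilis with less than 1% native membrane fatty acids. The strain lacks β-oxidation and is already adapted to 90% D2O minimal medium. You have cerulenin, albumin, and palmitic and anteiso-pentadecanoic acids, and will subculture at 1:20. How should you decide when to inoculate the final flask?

Heavy water might be expected to stall growth, but these cells are already accustomed to it. The harder matter is that the unwanted substance is a product of the culture itself. Calculating its disappearance from volumes transferred works only if its source shuts off immediately and entirely.

Two transfers would leave 1/400 of the inherited chains, apparently well within specification. Chains made after cerulenin is added appear nowhere in that figure, so a batch could pass on paper and still exceed 1%.

In practice, allow five to eight passages for clearance and adaptation. The evidence for that range is limited, and lingering synthesis is only a proposed reason, so let measurement decide. Grow each passage to an OD600 of 0.8–1.0 and examine its methyl esters by GC/MS, tracking iso-branched chains and anteiso-17:0. Check each time that a companion culture with cerulenin but no fatty acids fails to grow. Scale up once native species total less than 1%, and confirm that value in the harvested cells.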